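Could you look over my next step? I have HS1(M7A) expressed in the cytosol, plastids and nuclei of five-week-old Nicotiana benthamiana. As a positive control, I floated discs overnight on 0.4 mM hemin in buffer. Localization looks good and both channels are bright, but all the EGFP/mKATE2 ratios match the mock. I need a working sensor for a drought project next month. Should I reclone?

Keep your constructs for now. Without surfactant, a hemin bath can leave even a good cytosolic sensor unmoved, probably because the tissue takes up so little. Have the leaf change its own heme instead.

Take discs from equally old leaves. Incubate some with the heme precursor 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for roughly 24 hours in the dark. Treat others with the synthesis inhibitor gabaculine at 0, 125, 250 and 500 µM for 24 hours.

Compare summed EGFP over summed mKATE2 with each compartment's own mock. ALA should push it down and gabaculine should push it up in your cytosol and plastids, as in mitochondria. Don't judge by your nuclei, which will probably barely react. If both shifts appear and the baseline doesn't track expression, you can trust the sensor. Try HS1 too, as it often responds more clearly.

Other groups have had mixed results, so repeat your hemin treatment alongside. If ALA works and hemin doesn't, suspect delivery.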